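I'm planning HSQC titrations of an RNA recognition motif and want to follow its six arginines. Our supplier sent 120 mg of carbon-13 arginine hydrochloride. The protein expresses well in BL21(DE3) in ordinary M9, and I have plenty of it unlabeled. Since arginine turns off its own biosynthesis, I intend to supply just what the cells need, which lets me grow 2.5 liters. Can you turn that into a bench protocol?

I would change the volume before anything else. Dividing by 1.2 for the salt leaves 100 mg of free arginine, or only 40 mg/L in your plan. Feedback inhibition does not deliver good labeling there. The dose response is S-shaped, with little incorporation up to that level and more than 85% at roughly 80–120 mg/L. Diversion into polyamines might explain this, but that is unproven.

1. Prepare one liter, for 100 mg/L. The economical limit is 1.25 liters.
2. Feed the label when OD600 reaches 0.6, induce half an hour later, and harvest after three hours at 37 °C.
3. Collect carbon HSQC spectra of the product and concentrated unlabeled protein.
4. Divide each arginine Cδ–Hδ height by its reference height, ignoring noisy reference peaks. Divide that by the mean corresponding methyl ratio, multiply by 0.011, and average to estimate enrichment.

These doses rest on limited evidence and have not worked everywhere, so try a small portion first. If it disappoints, test 40–160 mg/L, fit a sigmoid, and take the lowest plateau dose.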